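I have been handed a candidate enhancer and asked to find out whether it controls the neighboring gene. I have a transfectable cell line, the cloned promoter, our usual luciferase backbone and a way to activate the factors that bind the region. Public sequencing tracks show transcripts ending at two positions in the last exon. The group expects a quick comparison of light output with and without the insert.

Those two ends change my design. An enhancer could yield more finished mRNA by helping cleavage at a weak site, with no additional transcription. Our backbone's SV40 polyadenylation site already handles almost every transcript, so the quick comparison would miss that. The evidence for such enhancers is limited, which makes this a hypothesis to check.

I will start by locating the proximal site in the tracks. If the short form stays under about 30% in most cell types, the site is probably weak.

The cloning matters most. All four reporters get the native promoter. I will call the SV40 versions A, without enhancer, and B, with it. For their counterparts C and D, I will remove the SV40 site altogether and insert around 100 base pairs covering the proximal site and its upstream and downstream elements. Taking the whole UTR would mix RNA stability into the answer.

After equimolar transfection and normalization, B/A tells me about transcription. C/A and D/B give relative processing without and with the enhancer, making (D/B)/(C/A) the processing effect. I need D/C beside it, or I could mistake a sagging B for a gain in output.

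Next I want RNA evidence. I will transfect linearized plasmids, DNase-treat the RNA and make randomly primed cDNA. Read-through is the qPCR signal past the site over the luciferase signal, and the enhancer should lower it at the weak site. Decay after actinomycin D and start sites by 5′ RACE should be unaffected.

Last, I will delete the enhancer in the cells and measure total mRNA and the long-to-total ratio, both at rest and after activation. An isoform shift might appear only on stimulation, with little change in total message or protein.

If the SV40 pair comes back flat before the rest is ready, I will tell the group that I detected no transcriptional enhancement and have yet to test processing.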